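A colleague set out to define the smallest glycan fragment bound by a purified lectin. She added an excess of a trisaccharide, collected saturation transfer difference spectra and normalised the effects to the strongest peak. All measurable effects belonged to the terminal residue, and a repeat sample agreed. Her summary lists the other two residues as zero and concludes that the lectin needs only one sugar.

The measurements place the terminal residue close to the protein, but the conclusion requires a ligand that she never tested. In D2O, this experiment does not directly report hydroxyl hydrogen bonds, and the protons beside those contacts often fall in crowded regions. The adjacent sugar can consequently look inactive, right up to its linkage proton, and still be needed for detectable binding. Repeating the sample repeats that blind spot.

She should first replace the zeros for overlapped protons with "undetermined". The essential addition is a matched comparison of the trisaccharide, an isomer with a different terminal linkage, and the terminal sugar's methyl glycoside in the same anomeric configuration. Reasonable starting conditions are 25–50 µM lectin, 1–2 mM ligand and 2 s saturation at 285–288 K.

Signals from every compound would justify her summary. Signals from the original alone would implicate the adjacent sugar and its linkage, which affinity measurements or a structure could confirm. Evidence for such hidden requirements is limited, so she may be right, but her present spectra cannot decide.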